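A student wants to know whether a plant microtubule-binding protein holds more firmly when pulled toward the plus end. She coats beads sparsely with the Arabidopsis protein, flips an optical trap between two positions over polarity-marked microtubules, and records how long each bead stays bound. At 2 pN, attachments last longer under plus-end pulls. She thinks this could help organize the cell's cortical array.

**1. Does matching the force establish a built-in directional grip?**

No. It assumes that the bond forgets how the load arrived. Sudden jumps can produce an asymmetry that vanishes under slow loading, possibly because the loading spike alters the bond. The evidence comes from a single dynein fragment, so she must test her own protein.

**2. What should she measure next?**

She should collect rupture forces with a stationary trap, sweeping the stage both ways so that stiffness times speed is 5–6 pN/s. Only attachments formed at zero force count. Line fits over the 200 ms preceding rupture give the true loading rate r(F). The release rate is then k(F) = r(F)p(F)/S(F), with p the probability density of rupture forces and S the fraction still bound at F.

**3. What would support her idea?**

The directions should still differ under ramps, judged by bootstrapped intervals and a Kolmogorov–Smirnov test on rupture forces. If the difference disappears while a known asymmetric control retains its own, she should describe her finding as protocol dependent.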